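Cytosolic cytochrome c assays are meant to measure mitochondrial damage by detecting a protein that leaks out. In amyloid-treated microglia, the brain's immune cells, that protein is probably shipped onward in vesicles. A badly affected line can then appear to be the healthier one.

Counting macrophages in a mouse's inflamed abdominal cavity is meant to test their movement. Poorly moving cells can nevertheless give normal counts, possibly because they both arrive and depart slowly. Each assay records only the balance of two flows.

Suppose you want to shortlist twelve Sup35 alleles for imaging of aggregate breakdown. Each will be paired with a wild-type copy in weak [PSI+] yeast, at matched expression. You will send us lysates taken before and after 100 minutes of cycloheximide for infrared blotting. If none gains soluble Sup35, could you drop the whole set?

Your shortlist would also rest on a balance, and any outflow subtracts from the inflow you hope to see. Soluble Sup35 is your cytosol or cavity, with disassembly as its entrance and aggregate growth as its exit. You could throw away the very alleles worth imaging. Saving the medium, as one would for microglia, won't help, because this protein stays inside the cell.

Existing aggregates consume monomer throughout the chase. In a weak variant the normal result is therefore a loss, and an allele that enhances disassembly may simply break even. Please include the strain with two wild-type copies, and submit at least five cultures per strain, each also chased with 3 mM guanidine hydrochloride to inhibit Hsp104. We use the wild-type after/before ratio as the benchmark, instead of 1. Shortlist alleles that exceed it and whose loss returns with guanidine.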